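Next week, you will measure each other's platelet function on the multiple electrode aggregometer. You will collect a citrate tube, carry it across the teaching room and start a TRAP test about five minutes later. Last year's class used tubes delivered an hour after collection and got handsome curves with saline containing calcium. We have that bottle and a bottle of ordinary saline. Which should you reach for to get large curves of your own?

Those curves arise as activated platelets coat the electrodes, and their size depends on both diluent and time since the draw. Last year's blood had rested, so 3 mM calcium chloride helped. Yours will be fresh. With calcium, expect to lose about a third of the rested response, while plain saline already gives its full response and seems to come out ahead. So reach for plain 154 mM saline, and save calcium for tubes aged 30–120 minutes. The evidence is thin, so we will check by running both diluents on several people's blood at five and 30 minutes.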